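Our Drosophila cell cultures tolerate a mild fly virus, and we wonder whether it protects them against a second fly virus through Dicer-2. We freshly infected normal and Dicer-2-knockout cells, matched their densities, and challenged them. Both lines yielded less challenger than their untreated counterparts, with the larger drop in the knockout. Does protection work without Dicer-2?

Start from what makes a titre fall: cells either resist the challenger or become too sick to produce it. Removing Dicer-2 can let a mild virus injure cells, even after densities are matched. Lost protection plus new injury can therefore resemble improved protection. This reasoning rests on limited mosquito evidence, so check your fly cells. Give each line the first virus alone, inspect it through harvest day, and calculate 100 × infected MTT signal / mock signal. Poorer knockout viability makes damage the likely explanation and leaves Dicer-2's role unresolved.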